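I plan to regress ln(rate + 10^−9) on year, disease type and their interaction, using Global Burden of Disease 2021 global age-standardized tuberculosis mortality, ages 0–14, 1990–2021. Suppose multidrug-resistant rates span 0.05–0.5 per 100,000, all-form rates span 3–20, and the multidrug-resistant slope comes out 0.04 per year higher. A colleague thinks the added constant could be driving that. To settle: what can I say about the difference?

My readout is the logarithm of a modelled death rate, so each slope responds to proportional change per year. Could the constant imitate that? It would if rates approached 10^−9, because it lifts small values more than large ones. But it shifts each logarithm by about 10^−9 divided by the rate, which is at most 2 × 10^−8 here. Explaining 0.04 per year over 31 years takes a relative shift of about 1.24. Even with rates entered per person, the largest shift would be only 0.002. If the true slopes were equal, I would see an interaction of essentially zero with or without the constant.

What else could produce the signal? Multidrug-resistant mortality could have risen early and fallen later, and a straight line would average those phases. Early childhood resistance estimates also lean heavily on modelling. Neither changes the fitted difference, but I would plot the ratio before calling the divergence steady, and I would not mistake the regression's standard error for the full uncertainty in the underlying estimates.

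So I can say that the constant is not driving the difference, and since every rate is positive, dropping it will still give 0.04. The ratio of estimated multidrug-resistant to all-form mortality rose by about 4.1% per year on average, or roughly 3.5-fold along the fitted trend from 1990 to 2021. Whether multidrug-resistant mortality itself rose or merely fell more slowly depends on its own slope.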